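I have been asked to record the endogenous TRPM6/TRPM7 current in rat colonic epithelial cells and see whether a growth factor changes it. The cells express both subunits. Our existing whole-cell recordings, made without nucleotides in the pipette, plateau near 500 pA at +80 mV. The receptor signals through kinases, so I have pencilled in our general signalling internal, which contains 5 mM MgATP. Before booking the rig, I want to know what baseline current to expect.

That plateau develops as the pipette solution replaces the cytosol, washing out MgATP and relieving its inhibition. My new internal puts the inhibitor back. I might expect TRPM6 to protect the current, since overexpressed heteromers are reported to be insensitive, but native TRPM6 only raises the IC50 about twofold, from 1.5 to 3.2 mM.

I should therefore use I = I0 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM and I0 as my nucleotide-free amplitude. At 5 mM, that leaves about 30%, or 150 pA. At 1–2 mM, I would keep roughly 450–350 pA, so I will start there and confirm signalling with a positive control.

These parameters belong to mouse trophoblast stem cells, and my rat cells may differ, especially if TRPM6 is scarce. I will alternate nucleotide-free and candidate internals with free Mg2+ matched, reading +80 mV at about 400 seconds. If the ratio misses my prediction, I will titrate MgATP and fit my own curve. Cell numbers will come from the amplitude and variance in the final solution.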